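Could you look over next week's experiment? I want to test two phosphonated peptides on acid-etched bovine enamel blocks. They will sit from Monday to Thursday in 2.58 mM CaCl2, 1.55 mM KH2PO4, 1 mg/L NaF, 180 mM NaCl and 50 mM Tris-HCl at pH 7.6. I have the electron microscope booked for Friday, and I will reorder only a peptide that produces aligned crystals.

Friday's images could make you abandon a peptide that works. After three days in that exact buffer, two related coatings leave disordered mineral on bovine enamel, although both guide ordered repair in artificial saliva. Yours may behave similarly. Spontaneous precipitation and missing growth modifiers are both possible causes, so don't count on dilution to help.

Move the booking and do this instead.

1. Apply each preassembled peptide at 25 µM for 12 hours. Include uncoated and unmodified-peptide controls, etched-only and sound enamel, and a proven coating if you can get one.
2. Keep the treated blocks and controls in commercial artificial saliva at 37 °C for six days, with a fresh change every day. Gladness is known to work.
3. Image cross-sections and run nanoindentation. Look for a compact, ordered layer and recovery of most of the lost hardness, with almost none in controls. Expect wide scatter.

If everything fails, check the setup with a proven coating. Otherwise, reorder whichever peptide repairs the enamel, and drop for these conditions any that fails beside a success.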